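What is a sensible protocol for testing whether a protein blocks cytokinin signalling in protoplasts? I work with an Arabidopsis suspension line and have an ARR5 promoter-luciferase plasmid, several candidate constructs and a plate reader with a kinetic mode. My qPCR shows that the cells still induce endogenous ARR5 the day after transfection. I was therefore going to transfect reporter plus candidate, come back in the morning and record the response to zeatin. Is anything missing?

Yes, you need to start about six hours after transfection, and you need to add ARR2.

Your qPCR shows that the cells remain responsive, but the reporter behaves differently. Overnight, basal light rises and most of the induction disappears, presumably behind accumulated luciferase. Don't expect luciferin equilibration to rescue it. Even at six hours, hormone may add less than ten percent to the integrated signal from reporter alone. The cells seem short of B-type response regulators, and supplying ARR2 increases the hormone-dependent part around seven- to thirtyfold.

Use four to six independent transfections per condition, at about 25 °C.

At hour zero, give roughly 200,000 protoplasts 3 µg reporter, 1 µg ARR2 plasmid and 1–2 µg candidate, keeping total DNA constant. Alongside them, run reporter only, ARR2 without candidate and candidates without ARR2. You also want ARR2 with wild-type ARR22, which should block induction, and with non-phosphorylatable ARR22, which should not.

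At hour six, split every sample into two wells, bring D-luciferin to 200 µM and start reading at five-minute intervals. At hour seven, add trans-zeatin to 1 µM in one well and mock in the other. Stop at hour seventeen. Reporter alone should give a small bump about an hour after treatment, and ARR2 a far bigger rise.

The area under the curve (AUC) before treatment gives basal activity. After treatment, take S = AUC(zeatin) − AUC(mock), and report inhibition as 1 − S(ARR2 plus candidate)/S(ARR2). Ratios of raw totals make strong effects look modest.

Verify that your proteins are expressed, and correct uneven transfection with co-transfected GFP. Challenge hits with constitutively active ARR2 D80E, which should resist anything acting on the upstream phosphorelay.

These timings rest on one dark-grown culture. Before screening, try starts from six to eight hours and 0.5–2 µg ARR2, looking for the best S relative to scatter. Weak inhibitors are less well tested and might be swamped by ARR2, so check sensitivity with an ARR22 dilution series.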